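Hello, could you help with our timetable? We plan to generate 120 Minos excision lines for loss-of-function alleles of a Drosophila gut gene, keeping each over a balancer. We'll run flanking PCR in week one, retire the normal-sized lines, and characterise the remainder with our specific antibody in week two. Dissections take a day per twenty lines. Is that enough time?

Your balancers take care of the usual fear of losing lethal alleles.

I'd question the order, because candidates are eliminated before a second method sees them. Any real case lacking the favoured trait then vanishes unnoticed. Surveys of algal lipid droplets can lose an abundant coat protein this way, by demanding an enrichment that it doesn't show. Your demand is an altered band, so you could retire useful alleles.

Complete Minos excision with intact exons can still yield a line without detectable protein. How often is unknown, as the evidence is one allele. Validate the antibody on a null, then allow six dissection days, plus imaging and repeats, to stain all 120 as homozygotes or over a deficiency. Confirm reduced lines by complementation, then sequence the whole locus, including introns. Retire nothing, and choose no control, on band size alone.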